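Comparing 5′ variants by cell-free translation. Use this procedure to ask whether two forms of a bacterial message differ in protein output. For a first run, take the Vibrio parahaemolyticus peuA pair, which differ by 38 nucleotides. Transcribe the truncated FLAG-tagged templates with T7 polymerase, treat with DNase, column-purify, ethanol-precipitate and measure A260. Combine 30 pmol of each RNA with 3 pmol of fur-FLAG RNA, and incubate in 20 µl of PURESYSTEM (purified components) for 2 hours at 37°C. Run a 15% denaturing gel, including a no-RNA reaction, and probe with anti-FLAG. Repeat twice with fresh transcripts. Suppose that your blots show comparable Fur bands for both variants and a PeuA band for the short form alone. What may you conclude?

The informative detail is the fur-FLAG RNA, which is translated in the same tube as each peuA variant and detected with the same antibody. A missing band could otherwise mean a failed reaction, an inhibitor carried over from RNA purification, nuclease contamination or poor transfer. Comparable Fur bands make all of these unlikely. Fur RNA is present at only a tenth of the amount of peuA RNA, so the long form fails to give a band under conditions in which a much scarcer message succeeds.

Fur does not directly report on the peuA transcript itself, and A260 measures quantity without showing integrity. Could the long RNA simply have been missing or degraded? That would require an almost complete loss of one transcript in three separate preparations, while its close relative and the accompanying Fur RNA survived. A system made from purified components has little nuclease activity, so this is a remote explanation. The inputs are matched in moles, and modest errors in measuring them could not turn a clear band into none. Both variants encode the same tagged product, so protein stability and antibody recognition are also shared.

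You may conclude that the short peuA message is translated much more efficiently than the long one in this system, and that the extra 38 nucleotides at the 5′ end reduce output to below the detection limit of the blot. Because the reaction contains only the basic translation machinery, the repression needs no added Vibrio protein or small RNA and appears to be a property of the message itself. The natural explanation is that the longer leader folds so as to hide the ribosome-binding site, although the blot does not identify the structure. Report the result as detectable PeuA from the short form and none detectable from the long form in three independent runs.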